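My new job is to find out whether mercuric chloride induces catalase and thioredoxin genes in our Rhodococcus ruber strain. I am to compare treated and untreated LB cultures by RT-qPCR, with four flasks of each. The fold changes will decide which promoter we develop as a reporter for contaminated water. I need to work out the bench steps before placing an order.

I can't calculate fold changes if most pellets give no usable RNA, and that is the likely outcome if I beat Rhodococcus with our 3 mm steel beads. A good column afterwards doesn't rescue that approach. Lysozyme plus TRIzol LS is a gamble too, as there is a strain in which it fails. Lysozyme plus the RNA Solo silica kit gives visible rRNA bands almost without exception, so that is my route.

Does the mercury change anything? Recovery is reliable both in LB and with mercuric chloride. Tween and saline washes with SDS at lysis are for oil-grown cells, so I can start without them.

These will be my steps.

1. I'll pellet about 10 mg of wet cells per flask, keep a spare pellet frozen, and send the spent medium to mercury waste.
2. I'll resuspend each in 100 µL of lysozyme made up at 40 mg/mL.
3. I'll incubate for one hour at 37 °C, handling treated and untreated tubes side by side.
4. I'll extract with RNA Solo and measure the yield.
5. I'll put every preparation on a gel. I expect 23S:16S to be around 1.5. Anything below 1 may be degraded, and I'll extract its spare.
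6. I'll treat with DNase, then reverse transcribe equal amounts of RNA, with a no-enzyme control for each sample to reveal leftover DNA.
7. I'll run the qPCR and normalize to reference genes that I have checked for stability under mercury.

The warm hour deserves some thought, because these are stress genes and I have no assurance that their transcripts stay put during it. Matching the handling keeps the comparison as fair as I can make it. I'll favour a large, consistent induction, which the reporter construct can later confirm in living cells.

I'm ordering lysozyme and RNA Solo today for all eight flasks and their spares.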